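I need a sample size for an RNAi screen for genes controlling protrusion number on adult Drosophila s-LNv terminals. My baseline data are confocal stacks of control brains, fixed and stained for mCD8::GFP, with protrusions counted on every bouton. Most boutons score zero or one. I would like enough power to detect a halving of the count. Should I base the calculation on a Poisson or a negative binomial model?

The boutons of living s-LNvs have numerous thin filopodia, and these are lost during fixation even when the arbor looks excellent. Your baseline therefore describes what survived processing. Either model would inherit the wrong mean and variance, and adding flies would not restore the missing structures.

Collect a new baseline without fixative. Dissect each brain in saline, immobilise it on poly-lysine glass with its posterior face towards the objective, and image native fluorescence straight away at low power. Try to finish in roughly 15 minutes, and verify that counts track neither delay nor brightness. Use the circadian window, reporter copy number and temperature planned for the screen. Both the membrane label and any warming used to strengthen RNAi may change remodelling.

Score blind and calculate filopodia per bouton for each brain. For 80% power at a two-sided 5% level, a first approximation is n = 16s²/d² brains per group, where s is the standard deviation between brains and d is half the live control mean. Increase this to allow for multiple testing, and run the screen unfixed too.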